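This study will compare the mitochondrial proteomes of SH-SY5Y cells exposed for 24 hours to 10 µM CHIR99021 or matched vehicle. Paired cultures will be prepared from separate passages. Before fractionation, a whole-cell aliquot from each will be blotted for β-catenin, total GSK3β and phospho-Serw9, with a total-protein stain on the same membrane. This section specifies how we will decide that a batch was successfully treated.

Acceptance will rest on increased β-catenin with comparable loading. Total GSK3β will not be required to equal vehicle, and a decline will be acceptable. Although CHIR99021 is an ATP-competitive inhibitor, this regimen can also reduce GSK3β abundance in these cells, so an equality criterion could remove correctly treated batches.

The analysis will proceed in the following order.

1. We will evaluate loading from the total-protein stain. GSK3β will never serve as the reference. Lanes with a general loss of signal will be investigated for loading error, transfer failure or degradation.
2. For each of the three targets, we will compute N = band intensity/lane stain, followed by F = N(treated)/N(matched vehicle).
3. We will run several independent pilot batches at the study dose and duration, confirming pathway activation by AXIN2 qPCR. These will define the loading tolerance and a threshold for β-catenin F that exceeds variation between vehicle replicates, since no general threshold exists.
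4. We will verify that the rule admits the confirmed pilots and rejects vehicle-only comparisons, and then fix it before examining study batches.
5. Each study batch that satisfies both limits will proceed to fractionation.

Phospho-Ser9 will be reported but will have no bearing on acceptance, because inhibition by this compound does not depend on it. Any phospho/total ratio will be tabulated beside the two F values from which it derives. Loss of total protein alone can elevate that ratio, so we will claim an increase in phosphorylated protein only if its own normalized signal rises.

A decline in GSK3β that recurs across pilots will be treated as corroboration. We specify no minimum decline, because the available evidence does not define an expected magnitude. Any change of dose, duration or inhibitor will require fresh validation.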